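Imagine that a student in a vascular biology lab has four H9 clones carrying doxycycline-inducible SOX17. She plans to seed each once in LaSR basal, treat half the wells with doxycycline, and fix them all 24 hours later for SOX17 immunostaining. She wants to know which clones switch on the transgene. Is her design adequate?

She should run the experiment as designed.

**1. When can one seeding in one medium mislead?**
It can mislead when factors are judged by the endothelium they make. Day 2 replating greatly improves SOX17's score in H9, and plain DMEM/F12 improves ETV2's, so both variables need testing before factors are ranked.

**2. Why is that unnecessary here?**
She is measuring transgene expression at 24 hours and drawing no conclusion about conversion.

**3. How should she read the staining?**
She should compare treated with untreated wells and keep the clones with clear doxycycline-dependent nuclear SOX17.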